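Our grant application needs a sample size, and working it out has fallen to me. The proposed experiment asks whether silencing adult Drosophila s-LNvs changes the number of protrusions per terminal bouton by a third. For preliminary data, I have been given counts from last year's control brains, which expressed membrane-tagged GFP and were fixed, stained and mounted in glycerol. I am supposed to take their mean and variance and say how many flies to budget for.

That mean and variance describe whatever survived processing. Fixation destroys the many fine filopodia on s-LNv boutons without obviously disturbing the arbor, and adding flies cannot restore an effect on missing structures. Both my pilot and the proposed experiment need unfixed brains.

I will dissect one brain at a time in saline, avoiding dorsal pulling, and immobilise it on poly-lysine glass with its posterior towards the objective. I will image its own fluorescence at once, using water immersion and gentle, rapid stacks. My starting deadline is roughly 15 minutes after dissection, which I will check by rescanning for swelling, beading and changing counts. Circadian time, reporter dosage and temperature must match. Membrane reporters and warmth may alter remodelling, so heat-triggered silencing would need equally warmed controls.

Blind scoring will give one filopodia-per-bouton value per brain. From their mean m and standard deviation s, I need approximately 16s²/(m/3)² brains per group for 80% power at a two-sided 5% level, assuming similar variances. I will budget several mornings of alternating dissections.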